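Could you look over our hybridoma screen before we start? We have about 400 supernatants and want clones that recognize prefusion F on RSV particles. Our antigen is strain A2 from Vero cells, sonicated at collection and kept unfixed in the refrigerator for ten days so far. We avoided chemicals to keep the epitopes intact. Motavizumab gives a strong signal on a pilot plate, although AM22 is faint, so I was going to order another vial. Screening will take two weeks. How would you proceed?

Replace the antigen with a fresh, unsonicated harvest, and fix it that day at a formaldehyde concentration you have checked. Your AM22 is probably fine, which you can confirm on stabilized prefusion protein. Untreated F refolds irreversibly, sonicated stocks often start low, and about three days at 4 °C leaves almost no prefusion form. Motavizumab binds either way. Your screen would miss the clones you want, and fixing the old stock cannot restore it.

1. Build the quality check. Use a sandwich ELISA whose capture antibody competes with neither detector, and titrate particles alongside the stabilized protein. At a linear-range absorbance for each detector, calculate F concentration = standard concentration × sample dilution factor. Then calculate relative prefusion level = AM22 result ÷ motavizumab result.

2. Let that ratio set the collection time, beginning near 60 hours after infection. Have the material scraped and clarified cold, and assay it at once. Unfixed particles are suitable only for that day's plates.

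3. Divide fresh material among an untreated control and formaldehyde concentrations such as 0.01, 0.02, 0.05, 0.1, 0.18 and 0.3%. Leave them for 12–24 hours at room temperature. Expect continued decay at the bottom of this series and loss of both signals at the top.

4. Choose the center of the range where the ratio is high and total F survives. It may be near 0.05%, but the supporting evidence comes from one laboratory, so trust your own series. Write down whether your percentages refer to formaldehyde or formalin.

5. Dialyze into high salt, such as 550 mM NaCl, because low ionic strength may promote refolding. Keep aliquots at −80 °C. Confirm inactivation independently, since this ELISA says nothing about infectivity.

6. Run fresh, aged and fixed aliquots over the two weeks. Selective loss of AM22 binding, with a working standard, means conformational loss. Losing both signals points to excess fixative, missing antigen or capture failure.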